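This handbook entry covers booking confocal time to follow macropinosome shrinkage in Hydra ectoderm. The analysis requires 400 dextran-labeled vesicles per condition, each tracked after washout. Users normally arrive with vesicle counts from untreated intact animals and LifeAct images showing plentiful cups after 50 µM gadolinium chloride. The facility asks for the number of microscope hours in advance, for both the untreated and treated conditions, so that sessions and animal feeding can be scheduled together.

Book the same number of hours for both conditions, based on the untreated vesicle yield. Gadolinium markedly enriches cups in intact Hydra, but it gives no detectable gain in filled macropinosomes after a 20-minute dextran pulse.

1. Base the booking on vesicles retained after washing, because only these can be tracked. Cup number reflects initiation rate times lifetime, whereas vesicle production reflects initiation rate times the fraction that close. Lingering or abortive cups can therefore crowd an image without supplying more tracks.
2. Divide the target by trackable control vesicles per animal in the same imaged area, then multiply by microscope time per animal. For example, eight vesicles per animal means 50 animals, or 25 hours per condition at half an hour each. Cutting the treated booking for an assumed fivefold gain would leave about 80 of the 400 tracks.
3. Use a baseline from the preparation you will image, because preparations differ greatly. Amputated columns threaded on a filament carry about tenfold more cups per cell than fixed intact animals and show no significant further rise with gadolinium.
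4. Release hours only after a cargo pilot shows a gain. Pulse both groups in parallel with 5 µg/ml pHrodo dextran for 20 minutes, wash, relax in 2% urethane and image at once, since urethane is cytotoxic. Use at least three independent preparations of about ten animals per condition. Nest animals within preparations in the analysis, because animals handled together are not independent.
5. Check the vesicle yield in the first treated session, while the schedule can still change. If it does not match the cups, film actin with dextran at intervals well below the roughly two-minute cup lifetime, and score the fraction of cups that leave a filled vesicle. Include a pH-insensitive dextran, since poorly acidified vesicles may be invisible with pHrodo.

The uptake evidence is thin and does not exclude a modest change. Other doses or pulse lengths need their own pilot.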